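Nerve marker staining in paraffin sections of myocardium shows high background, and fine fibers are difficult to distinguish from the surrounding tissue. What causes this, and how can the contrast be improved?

The likeliest cause is myocardial autofluorescence if you are using fluorescence, or endogenous peroxidase and biotin if you are using DAB. Next come secondary antibody binding to tissue IgG and an overly concentrated primary. To separate them, run one section without primary and one without either antibody. Background in both comes from the tissue or detection chemistry, background only when secondary is present implicates that antibody, and two clean controls point to the primary.

For fluorescence, move to a far-red dye such as Alexa Fluor 647, since fixed muscle is brightest in green. After staining, apply filtered 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes, rinse in detergent-free PBS and use an aqueous mountant. Sudan Black can add some far-red background, so TrueBlack is a useful alternative. For DAB, block with 3% hydrogen peroxide for 10 minutes and use a biotin-free polymer system.

For antibody background, block for an hour in 5% serum from the secondary's host and use a cross-adsorbed secondary. On mouse tissue, choose a rabbit primary. Try three or four twofold dilutions overnight at 4°C, followed by three 10-minute washes, and never let the sections dry. If your marker is PGP9.5 and the muscle still stains despite clean controls, some of that signal may be real, since cardiomyocytes also make it, especially near infarcts. In that case, try tyrosine hydroxylase for sympathetic fibers.

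Weak fiber staining also reduces contrast, so compare citrate at pH 6 with Tris-EDTA at pH 9 for 20 minutes at about 95°C. Nerves around the coronary arteries are your internal positive control. If these stain well but fine fibers remain faint, try tyramide amplification or nickel-enhanced DAB.

Thin paraffin sections show most fibers only as dots and short segments. If you need to trace them, switch to lightly fixed cryosections of 20 to 40 µm and collect confocal stacks.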